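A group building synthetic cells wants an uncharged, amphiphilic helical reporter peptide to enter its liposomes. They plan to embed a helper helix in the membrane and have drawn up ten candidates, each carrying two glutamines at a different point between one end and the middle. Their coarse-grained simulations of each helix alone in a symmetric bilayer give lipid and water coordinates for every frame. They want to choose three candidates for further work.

Start with what a polar residue does to its surroundings. Near the surface, it is already hydrated and changes little. At intermediate depth, it pulls water inward. Near the midplane, it draws in little water but still lowers the density of lipid tails, and a depleted core is easier for a peptide to cross.

Water penetration therefore peaks at intermediate depth, while the barrier generally keeps falling toward the center. Hydration or thinning can undervalue the best candidates, so the tails must be counted directly. The procedure follows from this.

1. Disruption needs a baseline. Simulate each candidate and a fully hydrophobic reference for at least a microsecond in identical bilayers, with replicas. Discard candidates that leave the transmembrane state.
2. Depletion is local and central. Define T as the mean number of tail beads within 2.0 nm of the helix laterally and 0.5 nm of the midplane vertically.
3. Water enters from the surfaces, so it needs a taller region. Define W as the mean number of water beads within 2.5 nm laterally and 2.0 nm of the midplane. Inspect each leaflet too for off-center residues.
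4. Make both measures increase with disruption by taking T(reference) − T(design) and W(design) − W(reference). Plot them against depth with replica errors, since counts may differ by only a few percent.
5. Rank chiefly by tail loss, letting water separate close candidates. Never drop a central design for being dry, and prefer deeper residues when differences are unresolved.

This ranking is an inference from limited Martini 2 evidence, and results across labs are mixed. Check it with free-energy calculations on the three finalists and the wettest candidate. Recheck the cutoffs for your liposome lipids and model. Neither count captures direct helix–peptide attraction, and the ranking may not carry over to charged, nonhelical, or pore-forming peptides.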